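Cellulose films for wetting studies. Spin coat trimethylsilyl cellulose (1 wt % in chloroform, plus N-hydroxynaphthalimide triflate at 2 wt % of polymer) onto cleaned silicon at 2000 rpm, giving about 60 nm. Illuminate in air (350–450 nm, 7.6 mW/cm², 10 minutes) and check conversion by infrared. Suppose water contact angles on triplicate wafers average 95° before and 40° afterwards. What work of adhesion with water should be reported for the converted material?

The Young–Dupré equation assumes a smooth surface, so it is worth asking whether the photoacid generator or the shrinkage on desilylation leaves enough lumps and pits to distort your angle. Making a true 45° surface read 40° would take about 8% extra area, meaning slopes of roughly 20° throughout. A 60 nm film with 2% additive is more likely to have a few nanometres of relief over tens to hundreds of nanometres, shifting the angle by about a degree or less.

Acid and photoproducts could also dissolve into the drop. However, the film holds only about 0.1 µg of additive per cm², so complete extraction into a few microlitres would give roughly 10 µM, too little to change water's surface tension appreciably.

You can therefore use W = γ(1 + cos θ) directly. With γ = 72.8 mN/m at 20°C, report about 129 mJ/m² for the converted film, compared with about 66 mJ/m² before illumination. Describe it as the value for photoregenerated cellulose from the static contact angle, and give the infrared conversion alongside. Each degree of uncertainty at 40° contributes about 0.8 mJ/m².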